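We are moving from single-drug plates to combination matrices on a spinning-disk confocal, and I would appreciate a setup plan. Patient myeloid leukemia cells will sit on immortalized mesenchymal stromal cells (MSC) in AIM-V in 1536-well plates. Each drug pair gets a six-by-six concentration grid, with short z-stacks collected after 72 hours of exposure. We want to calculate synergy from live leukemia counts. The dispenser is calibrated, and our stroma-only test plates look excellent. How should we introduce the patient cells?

Most people would resuspend them in fresh AIM-V and dispense them onto the feeders. That can make a sound monolayer come loose, with holes appearing within a day and dense mixed aggregates following. Your test plates cannot reveal this, because stroma stays attached without leukemia cells. I would not trust z-stacks to resolve tightly packed nuclei either, and erratic counts in a matrix can look like synergy or antagonism.

Use MSC-conditioned AIM-V as the carrier for every run.

1. Set up dedicated MSC dishes in growth medium about six days before you thaw.
2. Three days before the thaw, when they are about 70% confluent, wash with PBS and change to AIM-V.
3. On the eve of the thaw, dispense 900 washed MSC in 4 µL of fresh AIM-V per well.
4. The next day, take the medium off the dedicated dishes and clear it of cells by centrifugation. Straight away, suspend the patient cells in this undiluted supernatant at 2,500 per µL.
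5. Dispense 2 µL gently into the 4 µL already present. This supplies 5,000 leukemia cells and makes the well one third conditioned medium.
6. Wait 24 hours, add the combinations in the smallest practical volume, and acquire your stacks 72 hours afterward.

Review coculture images for gaps and aggregates before dosing and at the end. Depleted MSC counts and inconsistent vehicle replicates are further warnings. Expect occasional failures, and repeat a strongly detached run before scoring synergy.

Nobody knows why conditioning helps, and the size of the benefit is uncertain because it rests on little data from one feeder line. Try several samples side by side in both media. Where both layers remain attached, final viability and single-drug potencies should match within your usual repeat variation. A slight viability dip on the first day can occur, but survival should be similar by the fourth.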